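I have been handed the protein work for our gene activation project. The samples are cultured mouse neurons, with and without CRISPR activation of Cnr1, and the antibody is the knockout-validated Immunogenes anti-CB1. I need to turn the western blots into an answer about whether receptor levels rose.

My first instinct is to measure the strongest band or total the lane, but either could conceal upregulation. The dominant ~33 kDa band should hardly change, whereas the faint ~45 kDa band should rise roughly two- to fivefold. Vanishing in a knockout doesn't promise a response to activation. I'll preselect the upper band, keep both within linear range, and divide each loading-corrected signal by its own control mean, reporting both. Since other labs don't consistently see this, I'll check with independent samples and a second antibody.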